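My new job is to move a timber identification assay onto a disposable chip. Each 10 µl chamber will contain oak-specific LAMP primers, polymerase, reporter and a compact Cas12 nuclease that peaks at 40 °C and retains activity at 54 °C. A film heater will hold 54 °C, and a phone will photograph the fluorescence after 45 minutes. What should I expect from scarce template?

So the sensing enzyme shares a chamber with the copying enzyme, and is being kept as hot as it can bear. That assumes copying is the bottleneck. But a sensor that fires repeatedly needs only a small supply, and straining it to enlarge that supply can lose signal overall. I suspect dim chambers despite good amplification, which I could easily blame on degraded wood DNA or the camera.

I can't be sure for this nuclease. I do know that SfaTnpB can fail in a LAMP mix at temperatures it tolerates alone, possibly through inactivation or amplicon overload, and prefers about 48 °C.

My optimum could likewise be below both the nuclease's limit and the usual LAMP range, even where a gel would show nothing. Before fixing the heater, I'll step complete chips down from 54 to 42 °C, two degrees at a time, comparing reporter brightness from 1,000 copies with blanks. I'll thin out primers and polymerase if they hinder cleavage on heat-inactivated amplicon. Then I'll choose the setting that dependably finds the fewest copies with dark blanks, extending the range if an end wins.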